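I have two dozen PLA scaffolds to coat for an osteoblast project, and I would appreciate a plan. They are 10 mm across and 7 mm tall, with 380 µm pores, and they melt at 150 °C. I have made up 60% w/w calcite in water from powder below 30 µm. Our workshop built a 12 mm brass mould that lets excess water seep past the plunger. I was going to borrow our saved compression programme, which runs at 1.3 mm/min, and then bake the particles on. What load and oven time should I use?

Change the speed in that programme first, to 150 mm/min. At 1.3 mm/min you can reach the right load, see water emerge, and still get a scarce coating. A 5 mm stroke would take almost four minutes, probably long enough for the slurry to drain and become too thick to enter even your wide pores. At 150 mm/min it takes two seconds.

1. Weigh the dry scaffolds and image their pores.
2. Find the yield load of a spare. Provided it is comfortably higher, aim for 1200 N, which is about 10 MPa over your bore. You need only partial dewatering, so there is no reason to risk crushing the struts.
3. Put another spare in the mould with about 1 mL of slurry and rehearse at full speed. If the force overshoots, set the stop trigger lower and keep the speed.
4. Press each scaffold the same way, using displacement control in one continuous stroke to the target. Disable any slow final approach. Anything from 100 to 200 mm/min should serve, with little to gain above that.
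5. Bake the scaffolds at 155 °C for 45 minutes, still encased in the packed powder that supports them. Set a timer, because a full hour closes the pores noticeably further.
6. After cooling, give them 30 minutes of sonication in water and dry them thoroughly.
7. Divide the weight gained by the final weight, and halve the loss of pore width to get thickness. Rough expectations are 6–8% and 10–30 µm.
8. Cut one open and threshold electron micrographs, looking for coated interior struts and around 60% coverage.

The support for this speed advice is preliminary, so I cannot say how much slow pressing would cost you, and drainage is only the likely cause. As your mould has its own clearance, try spares at 50, 100 and 200 mm/min with identical force and baking to confirm that uptake has flattened.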